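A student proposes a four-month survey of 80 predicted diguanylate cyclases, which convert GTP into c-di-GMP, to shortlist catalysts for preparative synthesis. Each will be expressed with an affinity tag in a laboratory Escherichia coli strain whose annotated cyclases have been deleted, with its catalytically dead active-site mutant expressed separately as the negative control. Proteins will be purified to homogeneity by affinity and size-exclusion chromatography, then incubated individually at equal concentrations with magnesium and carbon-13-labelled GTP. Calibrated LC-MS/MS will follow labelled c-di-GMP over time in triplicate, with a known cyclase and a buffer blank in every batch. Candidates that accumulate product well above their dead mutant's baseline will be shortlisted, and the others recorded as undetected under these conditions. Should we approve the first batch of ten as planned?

Approval depends on whether this screen could shortlist useless proteins or discard useful ones.

A false hit could come from c-di-GMP made during expression and carried through purification, since many of these enzymes are known to bind their product tightly. That material would be unlabelled, however, and the assay follows labelled product accumulating over time. A contaminating host enzyme is also unconvincing. The annotated cyclases are deleted, two purification steps are used, and any remaining host activity should appear with the separately expressed dead mutant.

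False negatives deserve more thought. Many diguanylate cyclases have an inhibitory site for c-di-GMP, so an active candidate could load itself with product in the cell and emerge partly inhibited, even from the deletion strain. Neither the label nor the mutant would reveal that. It would matter if the aim were to establish which proteins are true cyclases. Preparative synthesis, though, requires turnover while product builds to high concentrations, and an enzyme silenced by a little carried-over product is a poor candidate as it stands. Sensitive LC-MS/MS should also detect many partly inhibited enzymes.

Other candidates may need phosphorylation, a ligand or a partner to form the active dimer, and some may carry a phosphodiesterase domain that destroys the product. These could be missed too, but they would likewise perform badly in a simple preparative reaction. Recording them as undetected under these conditions claims no more than the data allow. Rescuing them would be a separate engineering project.

Finally, equal protein concentrations need not contain equal amounts of active enzyme, but product per amount of purified protein is a reasonable practical measure for a shortlist. A failed assay would be exposed by the known cyclase in each batch, and starting with ten limits the cost of any unexpected purification difficulty.

None of these objections undermines the stated purpose, and confidence in the design is high, although the number of hits cannot be predicted. The first batch of ten should be approved as planned.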